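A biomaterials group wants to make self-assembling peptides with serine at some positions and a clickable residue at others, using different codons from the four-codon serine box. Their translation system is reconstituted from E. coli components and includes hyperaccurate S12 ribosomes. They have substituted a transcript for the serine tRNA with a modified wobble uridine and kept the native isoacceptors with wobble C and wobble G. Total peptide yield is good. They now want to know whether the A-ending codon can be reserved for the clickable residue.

**Question 1. Why might serine still appear at the reserved codon?**

A codon goes to whichever tRNA competes best for it, and correct pairing is only part of that contest. The retained native tRNAs have modifications that probably improve their handling by EF-Tu and the ribosome, so they can displace a transcript even when mismatched. Hyperaccurate ribosomes should turn away the wobble G reader at a final A. They still accept C opposite A, which makes the native wobble C reader the main suspect. Good yield says nothing about which residue went in.

**Question 2. What should the group change first, and how certain is the benefit?**

They should make all three isoacceptors as transcripts, so that none has the advantage of native modifications. They should retain the S12 ribosomes, since transcripts can misread one another's codons on ordinary ones. This advice rests on leucine and valine in vitro, with little evidence on hybrids. For serine it is a starting point, which they can test by assaying the old and new sets side by side.

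**Question 3. How do they establish which tRNA owns each codon?**

They first charge each tRNA separately with a distinguishable serine isotopologue. They pool the tRNAs and confirm equal charged amounts by derivatizing a portion, treating it with nuclease P1 and taking a mass spectrum.

Next they translate four reporters, one per codon, at 37 °C for 30 minutes with about 5 µM of each tRNA. Free serine and its synthetase are excluded so that spent tRNAs cannot reload.

After subtracting natural isotope overlap for products within four daltons, they calculate share = one tRNA's corrected intensity / the sum of all competitors' corrected intensities. Each codon is assigned to its leading reader, and a template combining the codons is checked by product mass.

Finally, they retest with the clickable residue, beginning at 10–15 µM per tRNA and increasing any outcompeted one toward 30 µM. They should budget for yields as low as roughly a quarter of normal.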